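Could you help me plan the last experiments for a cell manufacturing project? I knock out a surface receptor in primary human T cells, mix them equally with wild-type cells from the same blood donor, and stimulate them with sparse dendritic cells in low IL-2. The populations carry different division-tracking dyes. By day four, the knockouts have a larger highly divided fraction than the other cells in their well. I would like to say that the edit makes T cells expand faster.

First find out which population changed. Your cells share scarce IL-2 and dendritic cell contacts, so knockouts that capture more could open that gap largely by slowing their partners. Such an advantage might vanish in a product where every cell is edited. For now, you can claim only more division than competing wild-type cells.

1. From each donor, prepare knockout cells, control-edited cells and one batch of wild-type reference cells. Culture knockout:reference and control:reference mixes side by side, with identical dye assignments, ratio, density and stimulation. Give both equal replication, because comparisons between wells are noisier than those within them.

2. Record the highly divided fraction within each population, and add counting beads for absolute numbers. Percentages of the whole well cannot show which side moved.

3. Plot the knockouts (M), their partners (Rm), the controls (W) and their partners (Rw).

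4. Estimate M − W for the edited cells' change and Rm − Rw for the partners' change. These two comparisons decide your question. Also calculate (M − Rm) − (W − Rw), the corrected competitive advantage. It equals the first contrast minus the second, so it still includes any suppression of partners. Average technical wells, block by donor and put a confidence interval on all three.

5. Confirm that W and Rw are close, and see whether any partner shift recurs in independent runs. Accept the reference as steady only if its interval excludes a meaningful portion of the gap. A nonsignificant test is insufficient.

6. Increase the knockout proportion to see whether the partners shift further. Then grow knockout and control cells unmixed, which tests whether the benefit survives without wild-type competitors.

The evidence behind this concern comes from one receptor in mouse B cells, so your partners may shift differently or not at all. If knockouts outgrow controls in both mixed and unmixed cultures, your claim is supported under these conditions.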